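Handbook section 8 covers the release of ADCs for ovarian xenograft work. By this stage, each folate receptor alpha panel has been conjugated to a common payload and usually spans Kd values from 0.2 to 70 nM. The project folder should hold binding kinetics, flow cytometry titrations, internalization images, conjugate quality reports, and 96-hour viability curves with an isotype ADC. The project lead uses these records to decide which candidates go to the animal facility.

1. Release every sound conjugate that binds specifically and internalizes, even if its killing matches the isotype's. Background killing can precede target engagement by a moderate binder that would perform best in tumors.
2. Record C/(C + Kd), where C is the isotype IC50. Low occupancy makes a negative viability result uninformative.
3. Compare candidates and isotype in mice at equimolar doses and matched loading, descending threefold, because high doses conceal differences.
4. Choose on tolerability and low-dose control over six to seven weeks, sampling blood for at least three, because regrowth and clearance differences emerge late.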